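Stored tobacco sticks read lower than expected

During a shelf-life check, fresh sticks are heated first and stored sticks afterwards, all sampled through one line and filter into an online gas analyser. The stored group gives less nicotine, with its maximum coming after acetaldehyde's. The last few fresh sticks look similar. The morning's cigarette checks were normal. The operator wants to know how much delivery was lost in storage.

Nicotine was already trailing acetaldehyde in the last fresh sticks, which storage cannot explain. Accumulated condensate is probably retaining it, lowering and delaying successive readings. Cigarettes may never show this.

Clean the line and replace the filter before each group. Use the opening sticks, without discarding any for conditioning, and stop before the two peaks separate or yield drops. Compare groups across several such runs. This explanation rests on limited evidence, so test it by running a stored stick first after cleaning and seeing whether its nicotine arrives on time.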